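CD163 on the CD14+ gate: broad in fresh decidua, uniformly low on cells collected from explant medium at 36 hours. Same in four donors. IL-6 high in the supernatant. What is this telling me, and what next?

Most likely the medium contains a selected population, with CD163-high macrophages staying in the tissue or sticking to the plastic. Shedding is a close second, since activation triggers CD163 cleavage by ADAM17. High IL-6 is common in cut explants and doesn't distinguish these. IL-6 itself tends to raise CD163.

1. Test selection first. At 36 hours, stain floating cells, adherent cells lifted with cold EDTA, and digested explant alongside fresh tissue. Record absolute counts, and add FOLR2, CD209, CD11c and CCR2. Retained CD163-high cells, with FOLR2-low emigrants, favour selection. If you need the resident macrophages, isolate them from fresh digests.

2. Test shedding in the same run by measuring soluble CD163 and adding a metalloprotease inhibitor, such as 10 to 20 µM TAPI-1, against vehicle. Restored staining supports shedding, but count the emigrants because inhibitors can affect migration. If it is shedding, check your reagents for endotoxin.

3. Consider downregulation if CD163 is low in every fraction despite the inhibitor. Sort fresh CD163-high and CD163-low cells, culture them for 36 hours with and without explant supernatant, and measure surface protein and mRNA.

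Put an aliquot of emigrants through your digestion protocol too, so that handling is comparable. Until then, I'd call them CD163-low emigrants, without claiming that they have changed polarisation.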